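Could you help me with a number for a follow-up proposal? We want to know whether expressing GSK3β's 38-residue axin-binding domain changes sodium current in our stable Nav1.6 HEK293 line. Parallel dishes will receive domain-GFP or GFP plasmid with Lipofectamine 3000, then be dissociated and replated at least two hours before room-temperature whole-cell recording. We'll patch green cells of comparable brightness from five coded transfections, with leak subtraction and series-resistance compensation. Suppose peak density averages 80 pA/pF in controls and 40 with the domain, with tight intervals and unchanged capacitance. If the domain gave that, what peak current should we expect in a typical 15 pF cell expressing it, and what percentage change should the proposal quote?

We can start with the tag, since GFP is about 27 kDa and the domain only about 4 kDa. Could GFP be lowering the current? It would have to halve it in the fusion dishes while sparing the controls, yet both groups express GFP at comparable brightness and share the same transfection and replating. An effect peculiar to the fusion is possible, but we have no reason to expect one that large. If GFP partly obstructed the domain, we would be underestimating the free peptide's effect, and our figure would still hold for the construct used.

Next we can size up the voltage error. Peak current is density times capacitance, so a 15 pF control cell carries 80 × 15 = 1,200 pA. With an illustrative series resistance of 5 MΩ and 80% compensation, the error is roughly 1 mV, and less for smaller currents. That cannot produce a twofold difference. Unchanged capacitance also tells us that the lower density reflects less current in similarly sized cells.

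So we should expect 40 pA/pF × 15 pF = 600 pA of peak inward current (−600 pA by convention), against 1,200 pA in controls. The proposal should quote a 50% reduction in peak Nav1.6 current density with the GFP-tagged domain relative to GFP alone.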